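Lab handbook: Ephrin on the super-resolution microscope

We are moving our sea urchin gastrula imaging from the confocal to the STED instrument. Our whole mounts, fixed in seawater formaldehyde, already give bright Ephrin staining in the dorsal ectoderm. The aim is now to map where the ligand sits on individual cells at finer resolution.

Such images arise when routine formaldehyde or methanol preserves cell bodies but loses cytonemes, the thin basal projections carrying most Ephrin signal. Better resolution cannot recover them.

1. Drain live embryos well, because seawater calcium consumes EGTA.
2. Fix for 20 minutes in formaldehyde in PEM, which preserves cytonemes. Start with 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8.
3. Check phalloidin-stained spares for long basal threads, because these concentrations are conventional and need testing.
4. Image at least 15 µm into the blastocoel to cover their reach.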